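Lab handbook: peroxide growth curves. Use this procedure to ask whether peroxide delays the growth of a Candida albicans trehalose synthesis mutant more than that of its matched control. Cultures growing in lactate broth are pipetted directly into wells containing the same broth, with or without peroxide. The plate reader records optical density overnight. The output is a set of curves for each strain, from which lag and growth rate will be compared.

A hasty report would blame the mutant's poor growth on handling and set aside a valid comparison. The worry comes from colony assays, where lactate-grown tps1Δ cells lose viability during dilution in PBS. Dividing by unstressed counts need not remove that loss, so those assays require a comparison of recovery in diluent and fresh medium for every strain and treatment.

Here the cells pass from broth into the same broth and stay there. Whatever makes PBS harmful, they never encounter it, and the usual reading of the curves holds.

1. Grow mutant and control to the same growth phase. Differences in culture age can change both lag and stress sensitivity.

2. Bring them to the same starting density with growth broth. A smaller inoculum takes longer to become detectable and can look like a longer lag.

3. Inoculate replicate wells of each strain with and without peroxide. The untreated wells show how each strain grows on its own, which matters because a deletion can slow growth without any added stress.

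4. Include wells of broth alone, and subtract their readings. This removes the background contributed by the medium and plate.

5. Record all wells under the same temperature and shaking conditions. Both affect growth, so the strains must share them.

6. For each strain, subtract untreated lag from treated lag, and divide treated growth rate by untreated growth rate. These values separate the response to peroxide from baseline growth.

7. Compare those values between strains at the same peroxide concentration, across independent cultures. Describe the result as growth inhibition, since optical density does not distinguish killing from a pause in division.

No diluent test or switch to sorbitol is needed. If peroxide consistently delays or slows the mutant more than the control, report the mutant as more sensitive.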